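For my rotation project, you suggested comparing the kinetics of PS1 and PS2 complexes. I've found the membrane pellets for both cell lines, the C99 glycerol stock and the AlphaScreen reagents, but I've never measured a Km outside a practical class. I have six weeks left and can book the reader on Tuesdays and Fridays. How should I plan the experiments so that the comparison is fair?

Run PS1 and PS2 side by side on every plate, using C99 purified that day, and normalise Vmax to the amount of mature complex. Frozen C99 can stay active at saturation yet give erratic AlphaScreen signals at low substrate, probably through aggregation, making Km unreliable. First confirm that each line expresses only the intended presenilin.

- In weeks 1 and 2, practise purifying C99 and running Aβ standards. Solubilise both pellets identically in fresh 1% CHAPSO.
- In week 3, vary membrane protein and sample over four hours at 37 °C, at both low and high C99. Choose conditions where product rises linearly with time and protein after the initial lag, consuming under 10% of substrate.
- In weeks 4 and 5, run at least three independent curves, ideally from separate membrane preparations. Start with eight twofold dilutions from about 5 µM, in duplicate, holding CHAPSO at 0.25% and lipid constant. Include inhibitor blanks and standards in reaction buffer.
- Keep week 6 for repeats.

Convert counts to Aβ concentrations and fit the Michaelis-Menten equation by nonlinear regression. If there is no plateau, report the initial slope, Vmax/Km. Mature nicastrin on a shared blot is a reasonable normaliser, whereas signals from different PS1 and PS2 antibodies aren't comparable.

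Time purifications so you can read reactions promptly on Tuesdays and Fridays. Check early that your highest C99 concentration doesn't suppress an Aβ standard, because that can mimic saturation. If it does, dilute samples and match the C99 in your standards. Also confirm that low-substrate reactions dilute proportionally, since standards won't reveal aggregation. Safe storage times are uncertain, so use frozen C99 only if it passes this test.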